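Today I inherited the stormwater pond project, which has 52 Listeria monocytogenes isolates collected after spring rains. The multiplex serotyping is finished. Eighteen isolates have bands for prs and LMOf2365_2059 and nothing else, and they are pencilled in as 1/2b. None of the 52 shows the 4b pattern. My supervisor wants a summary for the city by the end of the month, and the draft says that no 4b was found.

That sentence has to wait, because 4b could be among my eighteen. Sequence type 782 is 4b but has no LMOf2365_1900, so it reads as 1/2b. So do 1/2a strains that dropped lmo0737 and picked up LMOf2365_2059. Ponds could harbour either, and rerunning gels would tell me nothing new. I will sequence all eighteen and assign serotypes by core-genome clustering with known references, down to the clone, ignoring the software's PCR-serogroup call. If sequencing is unavailable, I will order full O and H serology. Unchecked isolates stay labelled as unconfirmed.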